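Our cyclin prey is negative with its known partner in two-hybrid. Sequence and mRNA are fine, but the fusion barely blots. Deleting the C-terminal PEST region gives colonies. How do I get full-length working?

Keep the protein full-length, but disable the degradation signal with point mutations. Most likely the PEST region is getting your fusion destroyed in yeast. In many G1 cyclins, phosphorylation there recruits an SCF ubiquitin ligase, so I'd change the serines and threonines of the candidate CDK sites in that region to alanine. Use mapped sites if they exist, and otherwise order one synthetic fragment with all of them changed, since single substitutions often do little.

First, blot the deletion beside full-length, using rapid TCA extracts of log-phase cells, and test it against empty bait vector. A much stronger band with partner-dependent growth supports degradation. If the bands are equally faint, the tail may instead be masking the binding site, so move the activation domain to the other end. If full-length transformants are small or slow even on −Leu/−Trp, toxicity may be selecting for low expressers.

While you make the mutant, or if you need wild-type sequence, I'd try these in order:

- Increase sensitivity by scoring fresh transformants on −His without 3-AT for up to a week, provided the bait stays clean.
- Inhibit the proteasome in the plates so the prey can accumulate. Add 75 µM MG132, 0.5% DMSO and 0.003% SDS (final concentrations) to −Leu/−Trp and selective agar at 55°C. The SDS lets ordinary strains take up the drug. Score after three days at 30°C beside DMSO/SDS-only plates. The dose may need adjusting for a cyclin, so check that cells still grow on −Leu/−Trp and the band strengthens. A brief treatment with about 50 µM MG132 in a pdr5 deletion strain is also a useful diagnostic by blot.
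- Raise expression if your vector has the weak, truncated ADH1 promoter. Moving to pGADT7, with the full-length promoter, may help.
- Use an inducible prey, such as the galactose-driven LexA/B42 system, with a liquid lacZ readout after four to six hours. This suits a toxic cyclin, and stabilization can make toxicity worse.

I'd avoid deleting GRR1, the F-box gene needed for Cln1 and Cln2 turnover, because the cells are sick and your cyclin may use another ligase.

Run wild type, point mutant and deletion together, each against the partner and empty bait. If only the deletion works, use it for mapping and confirm full-length binding by co-IP from MG132-treated cells.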